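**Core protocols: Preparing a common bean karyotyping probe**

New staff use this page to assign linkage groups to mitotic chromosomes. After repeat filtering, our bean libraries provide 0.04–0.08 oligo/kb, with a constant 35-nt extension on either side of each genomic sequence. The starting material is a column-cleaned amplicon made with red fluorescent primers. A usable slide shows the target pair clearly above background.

1. Leave the amplicon double-stranded, because preparing single strands is unlikely to add brightness.
2. Combine four secondary oligos, each bearing the primers' dye at both ends, at 10 µM. Include both extensions and their reverse complements, since both strands reach the chromosome and two secondaries would occupy only half their extensions.
3. Add 1 µL to the probe mix before denaturation, then hybridize overnight. Some secondaries may pair off, but expect a stronger paint overall.
4. Run two-secondary and four-secondary slides at the same exposure initially, because direct evidence for the improvement remains limited.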